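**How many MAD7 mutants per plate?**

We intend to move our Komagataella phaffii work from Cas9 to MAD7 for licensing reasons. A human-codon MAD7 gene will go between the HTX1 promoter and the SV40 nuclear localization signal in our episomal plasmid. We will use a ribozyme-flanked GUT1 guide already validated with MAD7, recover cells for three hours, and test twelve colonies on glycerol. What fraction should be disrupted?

**Best answer:** A bad guide is the usual fear, but yours is known to work with this enzyme.

What you haven't established is whether the parts left behind by the old protein suit the new one. A design's success belongs to the whole combination. Replace its central component and even a routine tag can become the limiting part, with nothing on the plasmid map to warn you.

Your leftover is the SV40 signal. Although it serves Cas9 well in K. phaffii, human-codon MAD7 carrying it usually disrupts somewhere between none and about one colony in seven. All twelve of yours could easily grow normally on glycerol, and you might abandon a usable nuclease. This is an observed behaviour with no known explanation.

Replace SV40 with the localization signal from the yeast's own Set7 protein. The insert should be full-length MAD7 without its stop codon, then Set7's signal in frame, then a stop. Don't keep both signals, since the benefit of stacking them is untested.

Choose the gene at the same time. Even with Set7, different human-codon versions range from roughly 20% to 90%, so the label "human-optimized" tells you too little. Copy a sequence validated with that signal base for base, and tell the vendor not to alter it. Then score 40–70 random colonies and sequence several poor growers before you trust a screen of twelve.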